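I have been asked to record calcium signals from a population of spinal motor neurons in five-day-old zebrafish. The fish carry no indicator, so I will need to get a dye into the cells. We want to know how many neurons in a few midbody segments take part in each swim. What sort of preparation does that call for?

At this age and body level, motor neurons load with the muscle intact, so exposing their nerves would be needless fine surgery. I only have to anesthetize the fish, skin both sides of the midbody, apply 50 µg/mL acetoxymethyl (AM) ester dye for an hour, and wash well in Ringer's solution. With Rhod-2 AM, that reaches roughly 85% of motor neurons, and about 5% of labeled cells are off target. Those figures are only a guide for Calcium Green-1 AM, which gives swim-related signals. I will load Calcium Green-1 and leave the muscle alone.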